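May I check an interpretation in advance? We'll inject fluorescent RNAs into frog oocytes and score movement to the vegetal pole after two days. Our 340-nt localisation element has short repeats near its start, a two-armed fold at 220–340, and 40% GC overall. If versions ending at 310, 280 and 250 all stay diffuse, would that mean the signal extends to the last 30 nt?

None of those versions is free of the fold that you're cutting, and an unfinished structure can hide a working one nearby. Kinase mappers sometimes find that a protein fragment goes unlabelled while a smaller piece of it labels well, possibly owing to faulty folding.

In your RNA, a loose arm could tie up the real signal, making it seem longer than it is. I only suspect this for localisation, as the thin RNA evidence concerns stability.

Still, several diffuse truncations wouldn't show that the end is necessary. Go past the whole fold, with ends at 215, 208 and 200, and then past the next domain, checking that each RNA remains intact. Keep your interpretation if localisation never returns. If it does, let the shortest reliably localising RNA set the boundary.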